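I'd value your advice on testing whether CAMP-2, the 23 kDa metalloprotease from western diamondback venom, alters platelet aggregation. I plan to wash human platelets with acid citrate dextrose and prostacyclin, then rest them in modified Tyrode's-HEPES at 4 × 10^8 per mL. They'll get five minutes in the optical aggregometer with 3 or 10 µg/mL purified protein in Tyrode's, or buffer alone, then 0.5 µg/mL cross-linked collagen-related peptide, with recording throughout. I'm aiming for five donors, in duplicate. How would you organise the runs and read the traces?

I start from what the aggregometer sees, which is light transmission, so I wonder whether lysis could masquerade as aggregation or leave fewer platelets able to respond. A substantial fraction would have to be destroyed within minutes. A 23 kDa venom metalloprotease cleaves proteins and has no obvious way to disrupt membranes, and these doses are only about 0.13 and 0.43 µM. Contaminating phospholipase could do damage, but that seems unlikely with a well-purified preparation. The five-minute preincubation is also being recorded, so appreciable lysis should appear as rising transmission before the agonist. I would only pursue it, with lactate dehydrogenase release, if that happened.

I also think about responsiveness drifting as prostacyclin wears off and the platelets age. That could mimic a modest effect if buffer always ran first, but resting them for at least 30 minutes, rotating the order and finishing within about three hours should keep it small.

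So I would go ahead as planned. For each donor, I would set 0% transmission with the platelet suspension and 100% with buffer, stir at 37 °C, and confirm that 0.5 µg/mL peptide gives a clear, preferably submaximal response. I would then run buffer and both doses at equal added volumes, repeat them in reverse order, and finish with another buffer control, recording for at least five minutes after the agonist.

I would read each trace in two parts. A flat preincubation means that CAMP-2 alone causes no detectable aggregation, whereas a rise with visible clumps suggests that it does. After the peptide, I would measure the shape-change dip, lag, maximum slope and final aggregation, averaging duplicates and comparing within donors. A flat baseline followed by a dose-dependent reduction indicates inhibition, a faster or larger response indicates potentiation, and overlapping traces indicate no detectable effect under these conditions.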